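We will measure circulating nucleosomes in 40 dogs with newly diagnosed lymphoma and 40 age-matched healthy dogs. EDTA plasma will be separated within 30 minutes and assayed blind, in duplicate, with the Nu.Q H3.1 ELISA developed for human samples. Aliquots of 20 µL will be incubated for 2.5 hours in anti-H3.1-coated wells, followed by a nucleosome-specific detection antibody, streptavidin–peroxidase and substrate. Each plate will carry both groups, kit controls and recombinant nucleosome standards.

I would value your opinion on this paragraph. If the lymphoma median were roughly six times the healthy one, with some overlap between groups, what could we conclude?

The design supports the comparison well. Prompt plasma separation limits nucleosome release from blood cells after collection, age matching removes an obvious confounder, and blinded duplicates with both groups on every plate guard against operator and plate effects.

Since the assay was developed for humans, it is natural to ask whether it recognises canine nucleosomes. For that to fail, the antibody targets would have to differ between the species. Histones are among the most conserved proteins known, and H3.1 and the structure of the nucleosome are essentially identical across mammals. Any modest difference in binding would also apply to both groups of dogs and would not create a sixfold separation. The assay's human origin therefore does not weaken the result.

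With 40 dogs per group, a difference of that size would be well beyond ordinary assay variation and very unlikely to reflect sampling alone. Report the medians and interquartile ranges, the ratio with its confidence interval, and a rank-based comparison. An ROC curve would describe the overlap, which means that any cutoff will misclassify some dogs.

You could conclude that dogs with newly diagnosed lymphoma have substantially higher circulating H3.1 nucleosome concentrations than healthy dogs of similar age, about sixfold at the median. That supports plasma nucleosomes as a candidate marker of canine lymphoma, with a normal value not excluding disease, and with performance against other illnesses left for a later study.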